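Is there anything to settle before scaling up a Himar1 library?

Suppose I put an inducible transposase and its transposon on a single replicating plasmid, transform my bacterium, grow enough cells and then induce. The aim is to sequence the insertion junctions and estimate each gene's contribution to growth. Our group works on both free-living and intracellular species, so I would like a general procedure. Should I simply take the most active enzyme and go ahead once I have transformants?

Every junction you sequence comes from a descendant of a transformant that lived long enough to transpose and multiply. You therefore need the most active enzyme that the host can carry throughout production.

Getting transformants does not establish that. In at least one Chlamydia trachomatis strain, those carrying hyperactive C9 (Q131R plus E137K) in your layout disappear within some four to six selected passages, without induction. With E137K alone, they expand and produce insertions.

1. Choose by workflow. If a short expansion on a temperature-sensitive plasmid is enough, start with C9, which gives dense Enterococcus faecium libraries that way. In Chlamydia, use E137K. It is less than half as active in E. coli, though nobody can yet say how much Chlamydia yield that costs.

2. For Chlamydia, use the tet promoter plus riboswitch A. Induce 24 hours after infection with 2 mM theophylline and 10 ng/ml anhydrotetracycline (2 ng/ml is also quoted). The combination works, although E137K might not need the riboswitch.

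3. If C9 transformants fail or fade in another host, try E137K with both promoter and riboswitch control. Whether that rescues them is something your own pilot must show.

4. Before any scale-up, passage a few independent, uninduced transformants alongside a healthy empty-vector control for the full production period. Select for the backbone marker, because the transposon's marker can persist in the chromosome after the plasmid is gone. Count colonies or inclusions at every passage.

5. If your lines decline while the control thrives, move to E137K with both controls and repeat. If you already use it, step down to a weaker enzyme, such as wild type.

6. If they grow like the control, compare induced and uninduced cultures for distinct chromosomal insertions.

Scale up the construct that both keeps pace with the control and gains insertions on induction.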